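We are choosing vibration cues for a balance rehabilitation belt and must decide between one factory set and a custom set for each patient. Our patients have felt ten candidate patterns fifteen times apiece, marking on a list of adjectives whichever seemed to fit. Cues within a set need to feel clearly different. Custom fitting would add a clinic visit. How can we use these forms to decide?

Your decision depends on whether patients find the same patterns different. They may mark the same contrast with different adjectives, so correlating adjectives, even after subtracting baselines, could prompt needless custom fitting. Build each patient's pattern-by-adjective table of proportions and calculate Euclidean distances between its rows. Correlate the 45 unique distances between patients. If agreement is high, shortlist patterns that lie far apart for everyone. If it is low although each patient's distances repeat across halves of their trials, consider customizing. This approach is lightly tested, so confirm that patients can distinguish the chosen cues.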